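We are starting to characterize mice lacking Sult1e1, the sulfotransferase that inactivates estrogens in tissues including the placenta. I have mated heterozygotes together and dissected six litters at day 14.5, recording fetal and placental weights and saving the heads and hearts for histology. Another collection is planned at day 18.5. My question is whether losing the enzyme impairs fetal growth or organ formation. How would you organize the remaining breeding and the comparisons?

A wild-type fetus from an intercross still develops in a mutant mother, beside mutant placentas. With a hormone-inactivating gene, it may therefore be affected too, and comparing siblings would miss whatever they share. The evidence for this comes from Dio3, so treat it as something to test for Sult1e1.

Your most useful addition is wild-type × wild-type matings, run at the same time as further intercrosses for both days. Use your own colony and match the breeders' age and parity. Set the number of dams from the variation among your six litters.

Retain all three intercross genotypes, with the new controls as a fourth group. For each day, fit cross, genotype, sex and litter size, treating litter as random. Report null versus wild-type sibling, wild-type sibling versus new control, and the sum of those differences.

Read the histology blind, relate it to fetal weight, and see whether early abnormalities remain at day 18.5. If the two wild-type groups differ after you check mating times and litter sizes, show both. Reciprocal crosses or embryo transfer can then help locate the cause.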